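Clip one residue from the end of a phosphorylated protein tail, and its binding to a 14-3-3 partner can seem to vanish in cells. A synthetic version with the phosphate already attached binds only moderately worse. The clipping also hampers phosphate addition, so the cell reports two defects as one.

Stripping calcium from Clostridioides difficile spores similarly makes it look like an indispensable germination signal, probably because trace calcium is separately needed as a cofactor. The mechanisms differ, but each intervention reaches beyond the function it was chosen to test.

Exercise

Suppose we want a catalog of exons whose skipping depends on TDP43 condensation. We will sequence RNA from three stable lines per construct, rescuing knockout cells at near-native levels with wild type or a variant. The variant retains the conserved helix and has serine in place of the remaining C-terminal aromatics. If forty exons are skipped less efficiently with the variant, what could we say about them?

Solution

Membership in the catalog is decided by one extensive alteration. Whenever the altered parts do several jobs, such a test collects everything that depends on any of them. Removing the aromatics matches clipping the tail or stripping the calcium, and lost condensation matches the weaker binding or missing signal. The forty exons are sensitive to the substitutions, but calling them condensation-dependent risks filling the catalog with false entries.

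In TDP43, the second job belongs to two tryptophans flanking the helix. They support exon skipping even though the protein condenses without them, so an intact helix is no guarantee. Build the catalog with a variant in which only the phenylalanines of the disordered segments become serine. It does not condense and retains most splicing activity. Sequence a tryptophan-only variant alongside it at matched expression, since targets differ in sensitivity. Strike out any exon that the phenylalanine variant rescues, and treat those it fails to rescue as candidates.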